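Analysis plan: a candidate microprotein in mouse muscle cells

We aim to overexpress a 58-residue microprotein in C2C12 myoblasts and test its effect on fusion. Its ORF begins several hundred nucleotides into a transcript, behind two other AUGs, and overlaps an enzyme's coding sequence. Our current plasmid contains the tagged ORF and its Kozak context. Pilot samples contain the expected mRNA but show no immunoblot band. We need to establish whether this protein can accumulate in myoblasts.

Rationale. We will not infer instability from the pilot. Trimming to the Kozak context removes competing AUGs, but it can also remove sequence that promotes recognition of the intended start. That loss can outweigh the gain and leave no detectable product.

Primary comparison. We will identify the 5′ end of the myoblast transcript and compare the current plasmid with two others. One will carry the complete native leader, and the other will carry that leader with its AUGs mutated. Promoter, tag and 3′ sequence will be identical.

Outcome. In independent transfections, we will divide loading-normalized band intensity by construct mRNA, measured after DNase treatment with controls lacking reverse transcriptase. Absent bands will be reported as below detection. Mutating the microprotein's start codon must abolish any band we count.

Delivery. Constructs will be ranked by plasmid transfection, as used in the fusion assay. A leader's benefit may be smaller with mRNA delivery and reversed in lysate, so cell-free product will serve only as a size marker.

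Secondary analyses. If a long leader helps, we will take three further steps.

1. We will tag the product of a downstream AUG in another frame, using the same 3′ sequence throughout. More of that product and less microprotein, at similar mRNA levels, will indicate a skipped start.
2. We will check whether expression persists without upstream AUGs, which would show that reinitiation is unnecessary.
3. We will distinguish sequence from length using an unrelated AUG-free leader of matched length and GC content, followed by progressive 5′ deletions.

Decision. The highest-yielding verified construct will enter the fusion assay, while regulatory work will use the intact leader. If all three fail, we will investigate detection and turnover.

Limits. Support for this effect is confined to one human gene, and its mechanism is unknown. Our primary comparison will test whether it applies here.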